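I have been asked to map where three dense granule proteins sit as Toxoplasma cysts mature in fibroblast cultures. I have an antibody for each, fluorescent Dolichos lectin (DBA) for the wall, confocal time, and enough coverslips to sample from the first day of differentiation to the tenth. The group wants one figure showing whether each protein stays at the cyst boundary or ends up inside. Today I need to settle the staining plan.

I should stain parallel coverslips at every age, and judge membrane localization on one given a single 10-minute pulse of 0.01% saponin, with every later buffer detergent-free.

My instinct was to keep saponin in everything for consistency. But cysts become more detergent-sensitive as they mature, and even 0.01% can strip GRA5 from an old cyst's rim. I would be photographing extraction and calling it movement.

Could I pulse everything and stop there? No, because DBA would leave the walls unstained at days 1 to 3. So, after 10 minutes in 4% paraformaldehyde and a 0.1 M glycine quench, I need two companions. One gets 0.01% saponin during a 30-minute block and throughout staining, for walls at days 2 and 3. The other gets 0.2% Triton X-100 likewise, for day-1 walls and as my extraction control.

I will find cysts by transmitted light, confirm them with a bradyzoite marker, and divide rim-positive cysts by cysts imaged. A rim that survives only the pulse points to extraction elsewhere. Proteins differ, so I will first pilot all three at both age extremes.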